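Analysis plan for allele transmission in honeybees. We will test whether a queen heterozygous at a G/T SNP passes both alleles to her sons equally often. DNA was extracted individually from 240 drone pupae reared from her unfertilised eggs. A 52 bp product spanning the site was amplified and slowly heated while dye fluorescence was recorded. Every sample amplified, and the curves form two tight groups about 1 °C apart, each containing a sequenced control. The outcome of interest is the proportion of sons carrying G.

Each drone will be assigned the allele of the control in its curve group. In diploid samples, a variant beneath a primer, even at its 5' end, can delay one chromosome's amplification and make a heterozygote look homozygous. These drones came from unfertilised eggs and are haploid, so no reaction contains a second allele that could be hidden. All samples also amplified, so neither allele is being lost through failed wells. We will therefore use the calls directly, report the G proportion with a 95% confidence interval, and apply a two-sided exact binomial test against 0.5.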